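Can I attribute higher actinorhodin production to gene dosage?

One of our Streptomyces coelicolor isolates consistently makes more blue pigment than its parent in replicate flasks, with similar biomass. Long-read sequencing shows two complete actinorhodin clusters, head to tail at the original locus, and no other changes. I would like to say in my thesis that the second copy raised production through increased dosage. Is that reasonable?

Most people would compare replicate titers with the parent's and credit dosage, and here that is right. Trouble arises when the second cluster enters a distant site, such as ΦC31 attB, because relocation alone might explain the gain. Findings on that are limited and vary between labs, so you would check your own strain by deleting the native cluster and placing one copy at that site.

Your copies both sit at the original locus, so their surroundings are essentially unchanged. Report the titer difference with its uncertainty and keep your dosage interpretation.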